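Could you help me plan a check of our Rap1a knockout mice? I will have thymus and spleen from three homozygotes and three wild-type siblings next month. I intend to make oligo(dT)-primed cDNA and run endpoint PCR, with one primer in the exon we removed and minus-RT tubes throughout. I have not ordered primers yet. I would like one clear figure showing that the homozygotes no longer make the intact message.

Rap1a products from mouse cDNA come from the gene itself and from two transcribed retrocopies, spliced duplicates inserted at other loci. Your deletion leaves the duplicates and their primer sites intact, so expect the homozygotes to give a band even with blank minus-RT tubes. Your figure must show whose sequence is in it.

1. Before ordering, search mouse assemblies with the spliced message and align the intron-lacking matches against the parent.
2. Use the 1186 bp amplicon containing the coding region and much of the 3' UTR, with one primer in your deleted exon.
3. Cut an aliquot of each product with NlaIV. The parent becomes 973 and 213 bp fragments, and the copies remain whole.
4. Run each digest beside its untreated aliquot, including pure parental product to demonstrate complete cutting.
5. If a homozygote shows parental fragments, regenotype it and check for contamination or incomplete deletion. If they are confined to the siblings, use that gel as your figure and label the homozygotes' uncut band as retrocopy product.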